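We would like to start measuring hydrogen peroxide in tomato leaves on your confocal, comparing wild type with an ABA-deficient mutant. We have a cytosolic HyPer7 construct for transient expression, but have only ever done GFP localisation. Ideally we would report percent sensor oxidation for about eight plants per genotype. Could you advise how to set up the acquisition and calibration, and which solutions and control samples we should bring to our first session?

Image HyPer7 ratiometrically, exciting sequentially by line at 488 and 405 nm and collecting 505 to 535 nm. Keep power low, check that neither calibration extreme saturates, then lock the settings. Bring:

- Imaging buffer, fresh 10 to 20 mM DTT at pH 7, and fresh 10 and 100 mM peroxide to confirm saturation.
- Expressing leaves of both genotypes, two to three days after agroinfiltration.
- Empty-vector leaves of both for autofluorescence.
- Needleless syringes and a humid box, since the mutant wilts quickly.

Infiltrate discs with buffer, DTT or peroxide and image until ratios plateau. Pilot two plants each before running eight. Check that DTT lowers the ratio relative to buffer in both genotypes, since it can reduce HyPer7 incompletely and may even cause oxidation where redox balance is altered. If both pass, subtract background and calculate oxidation from each genotype's endpoints, correcting for the change in 405 nm intensity. If only the mutant fails and the maxima are similar, use wild-type endpoints for both, labelled as wild-type-referenced. Otherwise, report ratios.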